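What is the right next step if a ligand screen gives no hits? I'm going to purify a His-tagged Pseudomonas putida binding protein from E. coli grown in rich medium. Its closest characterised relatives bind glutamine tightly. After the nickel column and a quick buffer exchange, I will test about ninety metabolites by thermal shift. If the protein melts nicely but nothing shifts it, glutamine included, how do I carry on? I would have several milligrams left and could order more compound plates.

Dialyse the protein exhaustively and repeat the same plate before ordering others. A binding protein with high affinity for a common metabolite can give no shift after ordinary purification and then about 10 °C after thorough dialysis. New plates won't help if the right compound is already in the first one.

The evidence is thin, mostly from the arginine-binding protein AotJ, and nobody has established how often this rescues a screen. The protein may arrive loaded with ligand from E. coli, or imidazole or nickel may interfere. You might object that excess ligand should stabilise even a loaded protein. Normally it should, but dialysis addresses both possibilities, so do it anyway.

1. For the first screen, combine 20 µL of protein at 20–40 µM, 2 µL of 5× SYPRO Orange and 2.5 µL of compound at 10–20 mM, for about 1–2 mM final. Include wells without compound as your baseline.
2. If it is flat, put the protein through four consecutive dialyses, each against fresh buffer with strong agitation. This is the step that matters most, and it costs a few days and some protein. Four is neither a known minimum nor a guarantee.
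3. Screen again with the original compounds, glutamine among them, against a new baseline from the dialysed protein.
4. If nothing moves, consider dialysing into 6 M guanidine hydrochloride and refolding through two consecutive dialyses. This can give active protein but is not a proven improvement. Bad refolding causes false negatives of its own, so confirm a cooperative melt before you rescreen.
5. Take any shift above about 2 °C to isothermal titration calorimetry, along with related compounds. Shift size says little about affinity.

Assign a ligand when calorimetry confirms a clear shift. If the protein stays unresponsive through all of this, leave it unassigned and order the wider panel.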